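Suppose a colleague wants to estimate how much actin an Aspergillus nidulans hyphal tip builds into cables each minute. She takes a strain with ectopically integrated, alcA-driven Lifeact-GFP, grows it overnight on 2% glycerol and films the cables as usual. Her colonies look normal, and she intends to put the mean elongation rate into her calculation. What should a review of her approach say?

Her estimate could be far too low. Even on glycerol, such strains can make enough Lifeact to stabilize cables and slow them about sixfold, while colonies look normal. She should film hyphae grown in minimal medium with 2% threonine plus 0.01% glucose, which gives lower expression. This largely restores dynamics in the Lifeact-GFP strain SNT95, leaving cables much dimmer but visible, though her best glucose level may differ. Because she needs absolute rates, she should compare nearby glucose levels with glycerol and, if dimmer cables are faster and shorter, calculate from the dimmest trackable condition.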